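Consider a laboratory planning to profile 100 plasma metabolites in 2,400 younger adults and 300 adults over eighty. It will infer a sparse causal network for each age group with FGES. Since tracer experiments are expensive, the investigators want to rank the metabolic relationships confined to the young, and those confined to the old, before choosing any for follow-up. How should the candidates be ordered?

Lopsided datasets like these arise because very old volunteers are harder to recruit. Evening up the numbers seems the natural repair, but its value depends on whose edges are sought.

Let Y and O be an edge's frequencies in graphs from full-size bootstrap samples of the younger and older groups. Let S be its frequency across repeated selections of 300 younger adults without replacement. Rank young-only edges by Y − O, which equals or exceeds S − O in area under the ROC curve, although precision can stay low. Rank old-only edges by O − S, which equals or exceeds O − Y on that measure.

What produces the asymmetry? Edges are recovered less often after subsampling, so S tends to fall below Y. The likeliest explanation is that this drop removes more true signal than bias from young-only scores, while in old-only scores it just lessens the deduction.

Genuine age groups lie beyond the simulated and artificially altered data for which the rule is established. Use Y − O and O − S unless realistic simulations at these sample sizes show one scheme serving both directions at least as well.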